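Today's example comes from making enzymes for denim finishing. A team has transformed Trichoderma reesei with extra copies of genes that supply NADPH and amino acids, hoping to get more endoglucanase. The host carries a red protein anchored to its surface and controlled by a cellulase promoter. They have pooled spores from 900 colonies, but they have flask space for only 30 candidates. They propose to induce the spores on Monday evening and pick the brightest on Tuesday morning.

Extra supply raises output only when supply is what runs short. On Tuesday morning, those germlings will be secreting little and will probably have precursors to spare. A valuable clone could pass through the laser looking perfectly average.

The team should instead grow the spores on glucose for 24 hours, transfer a tenth into 2% microcrystalline cellulose medium, and wait three days, treating the host likewise. How do you sort the resulting tangle? You turn it into protoplasts, with 10 mg/mL lysing enzymes plus 1 mg/mL cellulase at 30 °C in a stabilizing buffer. And yes, enough red signal stays behind when the wall goes.

After filtering, they should put about 90 cells from the tail above the host into separate wells of glucose medium with 1 M sorbitol. Around 30 should regrow.

Treat three days as a first guess and my explanation as plausible but unproven. A secretion time course will show when output takes off. Some bright clones may also disappoint, so day-five flask assays against a marker-matched host make the final decision.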